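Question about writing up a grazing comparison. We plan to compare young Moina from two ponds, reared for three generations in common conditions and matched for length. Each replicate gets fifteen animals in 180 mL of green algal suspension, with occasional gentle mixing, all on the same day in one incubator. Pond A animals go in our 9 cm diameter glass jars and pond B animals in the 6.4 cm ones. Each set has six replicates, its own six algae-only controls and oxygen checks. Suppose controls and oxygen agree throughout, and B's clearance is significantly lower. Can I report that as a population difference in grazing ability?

Three generations in common conditions should remove most maternal effects, and length matching and a shared incubator deal with size and temperature. That leaves the jars, which differ exactly as the populations do. Could that matter at equal volume? Your 180 mL stands about 2.8 cm deep in the wide jars and 5.6 cm deep in the narrow ones, which have half the floor and surface area.

Matching oxygen makes poorer aeration an unlikely explanation. Matching controls, together with mixing, argue against differences in algal growth or settling. But those controls contain no animals, so they cannot tell you how Moina behave in each shape.

Fifteen animals in 180 mL experience the same density only if they spread evenly. Cladocerans often gather near the surface, the bottom or a lit wall, and they can regroup quickly after mixing. If yours collect in a horizontal layer, B animals will be about twice as crowded as A animals. Crowding can depress cladoceran feeding through contact and chemical cues, and a cluster also refilters water it has already depleted. Either would lower apparent clearance in the narrow jars, just the result you describe, while leaving controls and bulk oxygen in agreement. I can't say how large the effect would be, but it is plausible, and six replicates would simply reproduce it six times.

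So no, I would not report this as a population difference in grazing ability, because the design certainly cannot separate pond from jar. Run both populations in identical jars, or split each equally between the two shapes and include jar type in the analysis. If B still clears less within the same shape, your claim is supported.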